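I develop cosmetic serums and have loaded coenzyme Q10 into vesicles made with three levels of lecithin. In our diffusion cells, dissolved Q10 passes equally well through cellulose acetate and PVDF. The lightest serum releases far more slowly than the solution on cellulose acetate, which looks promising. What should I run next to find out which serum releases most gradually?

Run all three serums, above all the richest, on both materials at matched pore size, about six cells each. Vesicles can cling to a membrane and imitate gradual release, so neither your promising gap nor the matching solution rates can justify a ranking.

Fit cumulative release against root time, taking the slope as rate and the squared horizontal intercept as lag. Extract the used membranes and assay Q10. If the rate ratio between materials shifts with lecithin beyond replicate scatter, a membrane is interfering. Drop one that is slower, lags longer and holds more Q10.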